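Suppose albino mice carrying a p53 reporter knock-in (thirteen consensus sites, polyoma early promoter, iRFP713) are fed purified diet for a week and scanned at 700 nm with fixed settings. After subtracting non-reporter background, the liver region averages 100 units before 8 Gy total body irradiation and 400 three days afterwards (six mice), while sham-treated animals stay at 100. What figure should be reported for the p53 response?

The background-corrected signal rises from 100 to 400 while shams remain at 100, so the ratio is four against either reference. The stable shams argue against instrument drift or a continuing effect of the diet.

Irradiation could nevertheless change fluorescence independently of p53. iRFP713 requires biliverdin, whose supply may shift with haem turnover, and weight loss can improve light transmission. To explain the result, these effects would have to quadruple the brightness of existing reporter. That is unlikely, because iRFP713 binds endogenous biliverdin efficiently, the liver is well supplied with it, and three days of weight loss should alter the optics only modestly.

The protein is also stable, so the day-three signal reflects accumulated expression, and the baseline may include some p53-independent promoter activity. This limits what the ratio means without changing its value.

The figure to report is a fourfold increase in background-subtracted p53 reporter fluorescence over the liver region three days after 8 Gy (a 300% rise, six mice), with shams unchanged. It should be described as reporter induction, since it does not measure the fold change in p53 protein or peak activity.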